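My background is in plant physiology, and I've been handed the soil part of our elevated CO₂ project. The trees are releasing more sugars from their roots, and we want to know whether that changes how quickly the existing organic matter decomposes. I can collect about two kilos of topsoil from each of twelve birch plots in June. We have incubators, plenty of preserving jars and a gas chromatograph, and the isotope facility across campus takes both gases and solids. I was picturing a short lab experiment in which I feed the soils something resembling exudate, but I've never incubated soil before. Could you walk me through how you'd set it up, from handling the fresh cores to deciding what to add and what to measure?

I'd run a four-week incubation with ¹³C-labelled glucose, which lets you separate CO₂ from the added sugar and from existing organic matter. A change in the latter is called priming. Keep the twelve plots separate, as they are your replicates.

Take several cores per plot from the top 10 cm, keep them cool, sieve them moist to 4 mm and pick out roots. Store at 4°C for under two weeks, without drying or freezing. Measure moisture, water-holding capacity, pH, carbon, nitrogen and δ¹³C. Weigh the equivalent of 40 g dry soil into half-litre jars with septa in the lids, adjust to about 55% of water-holding capacity, and let them settle for ten days at 20°C, loosely covered.

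Give each soil water alone, a low dose or a high dose, in duplicate, making 72 jars plus a few empty blanks. Weekly additions of 50 and 250 µg carbon per gram are reasonable, dripped evenly in the same small volume. Use uniformly labelled glucose diluted with ordinary glucose to about 3 atom%, agreeing this with the facility first. Glucose suits your question about sugars, while adding organic and amino acids is more realistic but brings in pH and nitrogen effects.

Sample one, three and seven days after each addition, taking gas for both the chromatograph and isotope analysis. Flush with CO₂-free air and reseal each time, so you capture all the respiration. Keep CO₂ below about 1%, shortening the intervals if necessary, and maintain moisture by weight. A practice week with spare soil will reveal leaks and establish the timing.

CO₂ can understate decomposition, because microbes may respire sugar while breaking down organic matter for nitrogen. So also measure gross nitrogen mineralisation by pool dilution. At the first feeding, give three matching sets of jars their treatments plus 99 atom% ¹⁵NH₄Cl at 3 µg nitrogen per gram. Extract at 0, 4 and 24 hours (10 g soil, 50 mL 1 M KCl, one hour), filter, and diffuse onto acid traps with MgO for three days. Ammonium amounts and ¹⁵N dilution give the production rate.

The glucose-derived fraction of CO₂ is (sample minus control) divided by (glucose minus control), all in atom% ¹³C. The remainder is soil-derived, and subtracting control respiration from that amount gives priming. Compare cumulative priming between ambient and elevated CO₂ plots. Report the nitrogen response separately: a rise suggests faster breakdown without proving it, even if soil-derived CO₂ falls. Finally, measure ¹³C left in the soil, since retained sugar can offset the extra carbon lost.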